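When does a negative result say more about the test than the treatment? Nitric oxide protects gut bacteria from a β-lactam antibiotic in minimal medium, but hardly at all in rich broth. It inhibits respiration, and richly fed cells probably have other ways to maintain the membrane energy that killing requires.

In mice, blocking a brain artery temporarily with bare nylon probably leaves little clot, so a useful antiplatelet drug could look worthless. Coating the nylon with collagen creates a persistent, treatable loss of flow. In each case, forgiving conditions probably keep the treatment's target from deciding the outcome.

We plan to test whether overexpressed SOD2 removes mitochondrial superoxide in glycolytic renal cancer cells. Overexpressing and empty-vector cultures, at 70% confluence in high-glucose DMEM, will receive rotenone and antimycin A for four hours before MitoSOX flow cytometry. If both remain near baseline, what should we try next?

A defense is being judged in a well-supplied system, where it may never become limiting.

- The factor under test is SOD2, like nitric oxide or the antiplatelet drug.
- The forgiving condition is abundant glucose, like broth or bare nylon.
- The false conclusion would be that the construct does nothing.

Glucose can mask the inhibitors' effect, probably by providing ATP and NADPH. Withdrawal and inhibitors together can produce a strong signal where either alone gives little. Because experience differs between laboratories, check empty-vector cells first, crossing vehicle or inhibitors with glucose or none. Rinse twice, and use 0.5 µM rotenone plus 100 µM antimycin for 4–6 hours, with dialyzed serum and normal glutamine and cystine. Once live cells shift clearly, repeat the comparison. Functional SOD2 should remove most of that shift.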